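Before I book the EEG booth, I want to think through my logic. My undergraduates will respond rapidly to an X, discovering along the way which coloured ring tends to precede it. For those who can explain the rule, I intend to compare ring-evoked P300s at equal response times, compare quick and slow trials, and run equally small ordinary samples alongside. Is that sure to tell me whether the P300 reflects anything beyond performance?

No, it could leave the question open. If the best ring speeds people up greatly, few trials will pair. Should my equally small unmatched samples lose the effect too, a blank matched result would be uninformative. That makes trial numbers my priority.

The check is still needed. The enhancement can fade at equal response times yet appear between quick and slow trials with one cue, probably reflecting preparation. Other labs' results are mixed, so I need my own answer.

I'll take late trials, measure parieto-occipital amplitude at 300–600 ms, and pair within people at under 5 ms, then 10 and 15. The unmatched samples will come from those same people, with the same test and confidence intervals for comparing effects.

I'll call the group effect performance-linked only if it persists unmatched, clearly shrinks when matched, and the best ring's fastest third of trials exceeds its slowest in amplitude. Survival would mean cue information beyond speed. I'll pilot the task, count usable pairs, and set the session length accordingly.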